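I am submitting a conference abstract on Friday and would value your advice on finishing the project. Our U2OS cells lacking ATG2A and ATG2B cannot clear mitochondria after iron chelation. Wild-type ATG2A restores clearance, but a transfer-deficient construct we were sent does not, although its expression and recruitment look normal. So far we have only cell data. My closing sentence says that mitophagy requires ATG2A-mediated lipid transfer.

That sentence would credit transfer with an effect that lost tethering might explain. Recruitment does not prove capture of a second membrane, and sparse in vitro evidence suggests some such mutants lose both activities. For Friday, write "consistent with a requirement for lipid transfer, although a tethering defect remains possible". Afterwards, titrate purified mutant and wild type onto bead-bound membranes and measure fluorescent liposome capture below saturation, including a no-protein control. Restore the stronger sentence only if the mutant tethers normally yet transfers poorly with the same membranes and partners.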